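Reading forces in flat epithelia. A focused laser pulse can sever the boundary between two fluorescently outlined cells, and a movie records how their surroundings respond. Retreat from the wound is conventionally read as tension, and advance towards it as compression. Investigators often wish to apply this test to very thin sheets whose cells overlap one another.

In such sheets, an outline is an incomplete guide to aiming, because nuclei often extend beneath boundaries. Striking one may produce apparent tension in tissue that otherwise moves inward. Label nuclei in a second colour, inspect a stack just before firing, and choose a boundary farther from every nucleus than the damage reaches in pilot cuts. Image again, judge nuclear damage blind to movement, and report hits separately. Interpret outward movement only after excluding a hit. The evidence is a correlation in the fly amnioserosa, so check other tissues by cutting both over and away from nuclei.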